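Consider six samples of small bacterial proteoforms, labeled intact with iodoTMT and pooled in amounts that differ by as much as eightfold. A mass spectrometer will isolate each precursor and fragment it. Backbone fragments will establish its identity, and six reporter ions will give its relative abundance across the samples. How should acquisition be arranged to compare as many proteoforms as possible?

A usable measurement requires an identification, a cysteine to carry the tag, and six detected reporters. The yield is therefore Q = N × c × f, where N counts identifications, c is the fraction containing cysteine, and f is the fraction of those with every reporter.

Stepped HCD at 30/40/50% keeps N high but leaves f near 0.25. The chief suspect is inefficient reporter release at energies that suit backbone sequencing. Ratio accuracy is calculated only within Q, so it can be excellent however small f becomes.

Nothing requires identity and abundance to come from the same spectrum. Assign identity to a 25% CID scan and abundance to an 80% HCD scan of the same precursor. For E. coli proteoforms below about 40 kDa on an Orbitrap Tribrid with FAIMS, N falls by about 30% while f climbs to around 0.6.

Taking c as unchanged, these rounded figures multiply Q by 0.7 × 0.6 / 0.25, or about 1.7, approaching a doubling. Since Q is the quantity to maximize, acquire both scans.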